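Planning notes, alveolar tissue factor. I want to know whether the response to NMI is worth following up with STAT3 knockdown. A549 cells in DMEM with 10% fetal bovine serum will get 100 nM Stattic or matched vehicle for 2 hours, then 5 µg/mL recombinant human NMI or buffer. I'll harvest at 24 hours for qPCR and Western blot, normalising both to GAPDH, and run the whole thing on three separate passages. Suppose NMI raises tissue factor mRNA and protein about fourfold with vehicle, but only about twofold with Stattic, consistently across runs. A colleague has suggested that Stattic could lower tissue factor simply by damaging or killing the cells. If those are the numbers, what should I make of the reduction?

The detail that matters is the dose. Stattic is usually used at several micromolar or more, and that is also roughly where it starts to cost A549 cells their viability. At 100 nM I am some tens of times below that range, in medium containing 10% serum, for only about a day.

For damage to explain the result, this small exposure would have to injure the cells badly enough to halve tissue factor relative to GAPDH, in both mRNA and protein, on three separate passages. Simply losing some cells would not do that, because tissue factor and GAPDH would be lost together and the ratio would hold. It would take substantial stress in the surviving cells, which is implausible at this concentration. The solvent is matched, so it cannot account for the difference either. I don't think toxicity is a reasonable explanation here.

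I would therefore read the numbers as a real, partial suppression of the NMI response. Going from fourfold to twofold halves the final level and removes about two thirds of the increase over baseline. The fall in mRNA as well as protein fits an effect on transcript production, as expected if STAT3 contributes. The remaining induction need not be independent of STAT3, since so low a dose is unlikely to inhibit it fully.

That is enough to justify the knockdown, which will test the STAT3 assignment directly. I'll go ahead with the same NMI dose, harvest time and readouts.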